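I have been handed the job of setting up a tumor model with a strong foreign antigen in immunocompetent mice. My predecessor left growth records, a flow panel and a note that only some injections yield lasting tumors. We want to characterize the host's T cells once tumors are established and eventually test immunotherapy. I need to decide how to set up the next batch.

I could inject more cells, but early CD8 killing might still empty my groups. I'll give depleting anti-CD8 just once, 200 µg intraperitoneally at inoculation, which can make every graft take. Will I lose my readout? It should return in about three weeks as a dense infiltrate with exhaustion markers, and I'll confirm recovery in blood.

Therapy worries me more, since briefly blocking that first response can prevent cures from radiation plus anti-CTLA4. Starting three weeks after anti-CD8 is untested, so I'll need undepleted treated controls and CD103 staining in both groups.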